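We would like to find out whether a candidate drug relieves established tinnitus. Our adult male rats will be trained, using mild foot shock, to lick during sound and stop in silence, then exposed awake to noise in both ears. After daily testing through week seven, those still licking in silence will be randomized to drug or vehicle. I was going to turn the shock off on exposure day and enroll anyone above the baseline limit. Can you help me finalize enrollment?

That rule could enroll rats without tinnitus, diluting any drug effect. Even shams exceed baseline limits in spaced, shock-free sessions, though evidence is thin, and daily shock-free testing isn't established. Keep each rat's mild training current, shocking at most half of silent licks, ten per session at most. Many exposed rats keep their tinnitus-like licking for weeks under this schedule, while shams stay suppressed. Add trained shams with identical settings and test days. Enroll rats consistently above the limit in weeks five to seven, or above the time-matched sham range if shams cross it.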